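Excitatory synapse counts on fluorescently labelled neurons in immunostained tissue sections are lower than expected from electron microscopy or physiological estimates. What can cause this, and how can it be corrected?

The commonest cause is poor antibody access to the postsynaptic density, whose tightly packed proteins become masked by fixation. In rough order of likelihood, check the following:

1. Masked epitopes give weak puncta throughout the neuropil. Shorten postfixation to about two hours, use an accessible marker such as Homer1, or try brief pepsin retrieval for PSD-95 and AMPA receptors. Pepsin can damage the cell label, so pilot it first.
2. Poor penetration makes counts fall with depth. Use thinner sections, incubate for two to three days with 0.3% Triton, and count only where staining is even.
3. Faint cell labelling hides thin spines, leaving their puncta unassigned. Amplify it with an antibody against the fluorescent protein.
4. Imaging and thresholding can merge neighbouring puncta or discard dim ones. Use a 1.4 NA objective and 0.2 µm steps, limit bleaching, and check automated counts by eye.
5. Requiring one presynaptic marker misses other inputs, so combine VGLUT1 and VGLUT2.
6. The marker may not suit your cell type. Homer1 is faint at many synapses on mouse dorsal horn GRPR neurons, even when neighbouring synapses stain well. If spines often lack puncta, try Cre-dependent viral PSD95-tagRFP alongside the fill, checking that it doesn't alter spine density.

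The quickest first check is to plot neuropil puncta density against depth in existing stacks. Uniformly low values suggest masking or thresholding, a decline suggests penetration or optical loss, and normal values point to the cell label or, less often, the choice of marker.

Check the benchmark too, since physiological estimates are indirect and densities vary between cell types and compartments. If a substantial gap remains, calibrate with expansion microscopy or electron microscopy.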